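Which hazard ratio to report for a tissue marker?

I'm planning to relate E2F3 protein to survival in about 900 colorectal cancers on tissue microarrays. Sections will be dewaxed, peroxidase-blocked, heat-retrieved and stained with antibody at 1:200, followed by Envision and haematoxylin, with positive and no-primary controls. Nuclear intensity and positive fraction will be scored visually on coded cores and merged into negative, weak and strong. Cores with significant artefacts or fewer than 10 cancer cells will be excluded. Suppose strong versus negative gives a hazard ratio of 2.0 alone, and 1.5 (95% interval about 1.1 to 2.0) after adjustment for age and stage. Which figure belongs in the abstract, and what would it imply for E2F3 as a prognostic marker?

The score reflects nuclear chromogen as judged by eye. Endogenous peroxidase or nonspecific detection reagent could also deposit colour, but blocking and the no-primary control address these, and Envision avoids endogenous biotin. If E2F3 were unrelated to outcome, residual background would leave the hazard ratio near 1 unless it also tracked prognosis.

Visual scoring will place some borderline tumours in different categories depending on the observer. To manufacture this association, however, those errors would have to follow survival independently of age and stage, which is unlikely with coded cores. Confusion between strong and negative should be uncommon, and errors unrelated to outcome would tend to weaken that contrast.

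Overlap with established predictors matters more. The fall from 2.0 to 1.5 suggests that part of the crude association reflects information already carried by age and stage.

The abstract should therefore give the adjusted hazard ratio of 1.5 (95% interval about 1.1 to 2.0) for strong versus negative staining, naming the covariates, with 2.0 included only if labelled unadjusted. This supports E2F3 as a modest prognostic marker independent of age and stage, with roughly 50% higher hazard. Clinical usefulness would require showing improved prediction in a separate cohort.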